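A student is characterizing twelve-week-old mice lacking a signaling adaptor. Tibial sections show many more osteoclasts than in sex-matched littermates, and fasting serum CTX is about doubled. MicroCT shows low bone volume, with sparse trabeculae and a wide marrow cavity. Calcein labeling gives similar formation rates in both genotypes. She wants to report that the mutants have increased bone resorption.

**1. When can high CTX conceal failed resorption?**

This happens in mice with dense bones and plentiful osteoclasts. CTX may be two to three times normal although each cell barely resorbs, probably because an expanded bone surface holds so many cells. Dividing by TRAcP 5b cannot be trusted to correct it, since the defect may also limit TRAP secretion. Every line of that kind needs a direct resorption assay, using spleen precursors if bone has filled the marrow.

**2. Which observation decides whether that concern applies here?**

The scan decides it. These mice have too little bone and an open cavity. Osteoclasts that failed to resorb would leave excess bone behind, and there is no expanded surface here to inflate the marker.

**3. What should she report?**

She should read CTX in the usual way and report increased resorption, giving the genotype differences with confidence intervals. Raised CTX, extra osteoclasts, low bone volume and unchanged formation all agree. She does not need spleen cultures to support that conclusion.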